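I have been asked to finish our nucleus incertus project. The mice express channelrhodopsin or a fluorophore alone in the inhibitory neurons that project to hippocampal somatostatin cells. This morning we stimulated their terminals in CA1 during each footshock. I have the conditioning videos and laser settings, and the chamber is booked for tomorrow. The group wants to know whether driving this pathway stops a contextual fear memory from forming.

Driving this input inhibits somatostatin cells, which frees some pyramidal cells and probably favors their recruitment into the memory. The chamber alone may not reactivate them. If I test only without light, a stored memory could look absent, so I need to repeat the stimulation at recall.

I also need two contexts. This pathway can evoke freezing somewhere unfamiliar, while some manipulations may restore it only where training happened. Findings vary between labs, so I must check both in our mice.

1. About 24 hours after conditioning, I will start half of each group in the training chamber and half in a distinctly novel one, tethered and without shocks.
2. I will record two minutes off, three on, and two off, keeping today's fibers, wavelength, power, and pulse pattern. Each mouse then repeats this in the other chamber.
3. Afterward, I will measure natural recall in the training chamber without light.
4. For every mouse and chamber, I will subtract percent freezing in the first off period from percent freezing under light, then compare with identically treated fluorophore controls. Plotting 30-second bins will show whether freezing rises within about a minute and falls afterward.

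We missed the ideal check for direct effects, three minutes off and three on before conditioning. I can still add opsin mice shocked without light. If stimulation makes them freeze, I should suspect a direct behavioral effect.

Weak natural recall with a reversible, pairing-dependent rise in either chamber means a memory formed. It need not include the context, since stimulation could itself be the cue. A rise confined to the training chamber suggests that both state and context are needed, although natural recall can mask a rise there and stimulation can disrupt recall. Only poor recall throughout, with a verified manipulation and controls that learned, would let me suggest impaired formation or consolidation.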